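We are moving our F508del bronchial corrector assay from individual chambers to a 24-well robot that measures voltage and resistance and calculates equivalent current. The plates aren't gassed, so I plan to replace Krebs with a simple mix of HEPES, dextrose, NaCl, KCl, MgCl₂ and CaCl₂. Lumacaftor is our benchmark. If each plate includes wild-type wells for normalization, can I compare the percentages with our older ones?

Your new recipe drops the phosphate in Krebs. That can shrink lumacaftor-rescued current by half or more while leaving wild-type intact, so normalized rescue shrinks too. Calculating equivalent current won't avoid a change in the cells themselves.

Supply 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ above and below the filters, take out 4.9 mM KCl, and set pH 7.4 at 37°C. Keep apical sodium, which phosphate needs to work. Evidence across platforms is lacking, so compare matched wells with and without phosphate, and run sister cultures on both instruments before pooling results.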